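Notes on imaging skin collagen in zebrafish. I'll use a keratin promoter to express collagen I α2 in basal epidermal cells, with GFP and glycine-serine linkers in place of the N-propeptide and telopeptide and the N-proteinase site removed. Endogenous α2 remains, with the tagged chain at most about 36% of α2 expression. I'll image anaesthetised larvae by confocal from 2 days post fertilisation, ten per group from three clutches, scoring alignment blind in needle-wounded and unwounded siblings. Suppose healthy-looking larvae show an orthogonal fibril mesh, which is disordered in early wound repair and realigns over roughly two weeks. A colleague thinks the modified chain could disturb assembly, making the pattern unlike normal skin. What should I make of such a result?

Let's draw two comparisons: wounded against unwounded siblings, and tagged against normal skin. Both sibling groups carry the tag, so its effects should largely cancel in the first. They don't cancel in the second, which is our colleague's point.

How large might they be? Collagen I trimers nucleate from the C-terminal end, which we leave intact. Each normally contains one α2 chain, so roughly a third at most would carry GFP, and those keep their partner chains' telopeptides. Retained GFP and a missing telopeptide could alter fibril diameter or cross-linking, but to mislead us they must reorganise the tissue-scale pattern. An orthogonal mesh is the established architecture of fish skin, and faulty assembly would hardly be expected to recreate it in healthy larvae.

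Could the tag matter only during rapid repair, so that it fails to cancel between siblings? It might shift the timing somewhat. However, newly deposited wound collagen is normally disordered, and the same tagged chain forms an ordered mesh both in unwounded skin and after healing. We also see only collagen made by epidermal cells, so unlabelled fibroblast collagen could be missed, but that limits our coverage without inventing the alignment we observe.

We should take the result as a credible picture of normal orthogonal skin collagen becoming disordered during repair and realigning over roughly two weeks. Electron microscopy of non-transgenic siblings would be needed to claim normal fibril diameter or packing, but the conclusion about arrangement stands.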